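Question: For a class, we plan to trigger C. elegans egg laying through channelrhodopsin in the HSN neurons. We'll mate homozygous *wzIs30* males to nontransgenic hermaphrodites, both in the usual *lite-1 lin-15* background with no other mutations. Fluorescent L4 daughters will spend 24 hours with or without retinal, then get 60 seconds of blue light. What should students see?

Best answer: You are relying on an engineered strain to behave normally, and such strains can have faults unrelated to their job. Residual genes in laboratory E. coli, for example, can hinder a sugar-attachment pathway installed in it. With *wzIs30*, the known fault is abnormal HSN development in some animals, which can imitate failed signaling. It also complicates mutant comparisons, since susceptibility may differ, and that is why those need heterozygotes and an anatomical check of each genotype.

The fault is one of homozygotes, though. Your fluorescent daughters inherit a single copy from their fathers, and in this background such animals have normal HSNs and respond readily. Run the class as planned. Expect retinal-fed worms to lay eggs during illumination, and those without retinal to lay few or none.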